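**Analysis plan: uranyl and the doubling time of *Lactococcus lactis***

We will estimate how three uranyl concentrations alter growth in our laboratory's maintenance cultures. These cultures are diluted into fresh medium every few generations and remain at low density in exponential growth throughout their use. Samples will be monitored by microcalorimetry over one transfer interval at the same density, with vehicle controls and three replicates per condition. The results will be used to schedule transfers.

The primary outcome will be the initial exponential growth rate. That measure can understate inhibition in batches that proceed into later metabolism, as it does for uranyl in one *L. lactis* strain, whose second heat-flow peak is suppressed despite nearly normal early growth. Our cultures are continually returned to fresh medium while still dilute. They reach neither a later phase nor acidified medium, so the early rate is the quantity that governs their behaviour.

We will discard the instrument's equilibration period and subtract the matching cell-free blank from each trace. We will then regress the natural logarithm of heat flow on time over the exponential interval. The slope gives the growth rate, and ln 2 divided by that slope gives the doubling time.

Each concentration will be summarised by its mean rate relative to vehicle, with a confidence interval based on replicate cultures. Any lag will be noted separately. Recording will stop at the normal transfer point, and the schedule will be set from these doubling times.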